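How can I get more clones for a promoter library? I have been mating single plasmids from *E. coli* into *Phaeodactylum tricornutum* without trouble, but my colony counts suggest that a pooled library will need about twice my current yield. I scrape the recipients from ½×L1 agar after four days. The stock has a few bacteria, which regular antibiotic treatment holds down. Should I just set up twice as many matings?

**Best answer:** First add 5% LB to the agar you grow the recipients on. After four days at 18°C under lights, check for bacterial overgrowth, resuspend at 5 × 10⁸ cells/mL, and mate as usual. Expect about twice the cells, and about twice the exconjugants from the same number of cells. Extra matings from plain agar would just use more of the less productive recipients. Your few bacteria are no reason to avoid LB. The evidence covers only one strain, so try both media at equal cell density before committing the library.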